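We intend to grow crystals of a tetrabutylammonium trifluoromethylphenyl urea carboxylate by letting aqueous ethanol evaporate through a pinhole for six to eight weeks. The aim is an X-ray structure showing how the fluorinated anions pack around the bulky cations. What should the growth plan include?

Include accurate negative electrospray masses of a washed crystal, the liquor and the starting solid. Slow evaporation means weeks in wet solvent, during which one such salt becomes the aryl carboxylic acid, apparently by hydrolysis. Losing CF₃ (68.9952 Da) and gaining COOH (44.9977 Da) lowers the mass by about 23.998 Da. Refinement alone can hide this by fitting split fluorines onto oxygens, so a crystal with the lighter ion calls for trying planar carboxyl first. Since we want the fluorinated anion, we will also attempt rapid growth from fresh salt in dry solvent and mass-check those crystals.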